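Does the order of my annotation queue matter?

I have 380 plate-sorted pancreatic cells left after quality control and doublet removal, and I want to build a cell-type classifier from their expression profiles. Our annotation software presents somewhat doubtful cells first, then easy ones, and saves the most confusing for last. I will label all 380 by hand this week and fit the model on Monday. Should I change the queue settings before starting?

Cells differ in how much they can teach a classifier, so selection matters whenever some go unlabeled. With a limited budget, repeatedly choosing moderately uncertain cells, around the 75th percentile, tends to do worse than choosing randomly. In that case you would clear out artifacts separately and label the most uncertain cells first.

You are labeling all 380 before fitting, though. The confusing cells will enter the training set wherever they sit in the queue, and every ordering delivers the same cells to Monday's model. Keep the default settings and work through them.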